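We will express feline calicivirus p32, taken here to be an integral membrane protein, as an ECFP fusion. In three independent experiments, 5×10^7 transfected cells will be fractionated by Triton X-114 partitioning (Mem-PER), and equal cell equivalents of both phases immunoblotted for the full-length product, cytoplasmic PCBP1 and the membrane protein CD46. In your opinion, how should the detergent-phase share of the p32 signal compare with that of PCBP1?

Let's start with what drives the separation. When we warm Triton X-114 above its cloud point, proteins with exposed membrane-spanning surfaces tend to follow the detergent, while soluble proteins stay in the aqueous phase. An integral p32 should therefore move with the detergent, and PCBP1 should mostly stay behind.

Could ECFP carry the fusion into the detergent by itself? It would need a substantial hydrophobic surface or a lipid anchor, and this soluble barrel has neither. If anything, it will pull the fusion slightly towards the aqueous phase. Any cleaved tag is excluded because we score the full-length band.

We could also blur the separation by overloading the extraction, so reagent volumes need to suit 5×10^7 cells. Carryover large enough to erase the contrast would be evident as poor separation of PCBP1 from CD46.

With equal cell equivalents loaded, we can calculate each share as detergent signal divided by the sum of both phases. We should expect p32's share to be clearly higher than PCBP1's, probably a majority and broadly resembling CD46, with only a small fraction of PCBP1 there. Some aqueous p32 would be compatible with that reading.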